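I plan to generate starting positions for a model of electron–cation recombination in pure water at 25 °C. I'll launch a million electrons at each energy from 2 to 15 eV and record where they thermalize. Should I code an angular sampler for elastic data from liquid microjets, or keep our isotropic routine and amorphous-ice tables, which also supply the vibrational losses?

Sampling noise is the usual worry, but a million tracks per energy will settle your mean distances well. I'd look harder at using numbers from one state of matter in another. Such numbers reflect both the original sample and the analysis that extracted them, and any mismatch enters every simulated collision.

Your borrowed numbers are the ice elastic values. Even correctly treated as isotropic momentum-transfer values, they can turn electrons too slowly for the liquid, especially below 20 eV. Your pairs would start too far apart and recombine too rarely. Nobody knows whether phase or analysis is responsible, and rescaling doesn't repair all energies.

So write the sampler. Convert the liquid mean free paths using σ_el = 1/(nλ_el), with n = 33.4 nm⁻³. Draw θ from the matching angular distribution, weighted by sin θ, and draw the azimuth uniformly. You can keep the ice vibrational losses. Results differ between labs, so check your module against photoinjection distances below 2.5 eV and the radiolysis root-mean-square separation of about 7–8 nm at 8–14 eV.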